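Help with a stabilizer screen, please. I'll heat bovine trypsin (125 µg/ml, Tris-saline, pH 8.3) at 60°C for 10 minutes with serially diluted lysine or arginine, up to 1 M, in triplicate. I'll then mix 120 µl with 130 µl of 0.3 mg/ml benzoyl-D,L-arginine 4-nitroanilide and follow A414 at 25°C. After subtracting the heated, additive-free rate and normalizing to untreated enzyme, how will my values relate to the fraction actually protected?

My readout is the rate of 4-nitroaniline release, which depends on both how much trypsin survives and how well it works in the final mixture. The additive comes along with the enzyme: 120 µl in 250 µl leaves up to 0.48 M lysine or arginine in the assay.

Both resemble the side chains that trypsin's specificity pocket recognises. The free amino acids bind weakly, but I have only about 0.36 mM substrate, half of it the cleavable L form. That is below a Km of roughly 1 mM, so substrate offers little defence against competition. Even an inhibition constant of 0.5 M would nearly halve the rate at the top dose, and tighter binding is plausible, particularly for arginine. I cannot dismiss an effect that large.

I also need the stocks adjusted to pH 8.3, because molar free-base amino acids would overwhelm the Tris and change both heat survival and assay rate. Their own absorbance matters little, since a constant offset does not alter a slope.

If f is the fraction surviving with additive, f₀ the fraction surviving without it, and q the fraction of activity that the carried-over additive permits, my calculation gives qf − f₀ instead of f − f₀. With no protection at all, I would see zero or negative values. As an illustration, 70% survival against a 10% baseline, with q at 0.3, would read as 11% protection instead of 60%.

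So I expect your values to underestimate the fraction protected, increasingly at high concentrations, possibly creating a false plateau or optimum and misranking the two additives. Run unheated enzyme with each additive concentration, adding it just before the assay, and divide each heated initial rate by its matching unheated rate. Then subtract the additive-free surviving fraction.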